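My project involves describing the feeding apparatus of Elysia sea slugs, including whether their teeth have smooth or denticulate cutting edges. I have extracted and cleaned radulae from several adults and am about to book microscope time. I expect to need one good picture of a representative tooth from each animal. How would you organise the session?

A radula accumulates teeth made at different times, with unused ones ascending and retired ones descending. Their edges can differ, and a retired tooth may show denticles that the active tooth lacks. No single tooth is safely representative.

Book enough scanning electron microscopy time to inspect all exposed, fully formed teeth along both limbs. Log each by position as smooth, denticulate or unscorable, confirming smooth edges at another tilt. Give each limb's denticulate count over its scorable count. Report any mixture as a finding that weakens this character for distinguishing species.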